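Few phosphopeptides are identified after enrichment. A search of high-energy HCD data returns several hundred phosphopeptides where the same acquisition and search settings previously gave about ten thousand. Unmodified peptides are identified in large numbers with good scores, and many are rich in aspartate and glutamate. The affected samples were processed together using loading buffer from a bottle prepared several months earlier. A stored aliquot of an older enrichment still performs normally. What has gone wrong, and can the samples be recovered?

The old loading buffer is the likeliest culprit. Selective binding needs a pH low enough to protonate aspartate and glutamate while phosphate stays charged. If the buffer has lost acid or its composition has drifted, acidic peptides compete for the resin, which fits what you see. The normal older aliquot and good unmodified identifications clear the instrument and search.

Make fresh buffer, typically 80% acetonitrile with 0.1% TFA for Fe-IMAC, or 80% acetonitrile, 5% TFA and 1 M glycolic acid for TiO2. Replace the washes too. Then enrich 100 to 200 µg of a trusted digest with old and fresh buffer side by side, using the same beads. Fresh buffer should restore your usual yield, generally with over 80% phosphopeptides. Comparing the pH of tenfold dilutions in water is a quicker check, although it can miss a modest change.

If both buffers work, suspect the batch of digests. Residual ammonium bicarbonate or Tris can raise the loading pH, while phosphate or EDTA interferes with binding, and thorough desalting fixes these. If both fail, try new beads and fresh elution solution.

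Recovery depends on what you kept. Phosphopeptides that failed to bind should still be in the flow-through and early washes, so do not discard these. Combine them with the remaining eluate for each sample, dry off the acetonitrile, acidify, desalt on C18 and enrich with fresh beads and buffer. Try one sample first, then treat the rest identically. If only the eluates survive, a second enrichment may uncover phosphopeptides masked by the acidic background, but cannot restore those that were washed away. Changing the search will not bring them back either.

Leftover digest or lysate is the better starting point for quantitative work, because rescued samples will have uneven losses and should not be compared directly with normal batches. In future, make loading buffer on the day and freeze the flow-throughs until you have seen the data.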